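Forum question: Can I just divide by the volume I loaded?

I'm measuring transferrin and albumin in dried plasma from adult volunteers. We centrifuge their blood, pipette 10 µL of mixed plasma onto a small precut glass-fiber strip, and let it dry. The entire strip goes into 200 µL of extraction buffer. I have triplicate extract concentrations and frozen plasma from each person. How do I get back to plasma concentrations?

Best answer: A piece of membrane represents a plasma sample only if its protein content corresponds to the volume you assign to it. That can fail when whole blood separates by flowing along glass fiber. The first 5 mm beyond the red cells can then give almost twice the protein per area found farther along. People using those devices should drop that band, extract from about 5 to 20 mm, and correct shared offsets using total protein.

Your plasma was separated in a centrifuge, and you extract everything you pipetted. There is no red-cell boundary, and wherever the protein settled during drying, it all enters the tube. Your ordinary volume calculation is right.

1. Check that each reading lies within the calibration range, and that an extracted blank strip gives negligible signal.

2. Multiply by any dilution you made after extraction to obtain the concentration in the original extract.

3. Calculate plasma concentration = extract concentration × (buffer volume / plasma volume). With 200 µL of buffer and 10 µL of plasma, the multiplier is 20. You need no estimate from area.

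4. Average each person's triplicates and calculate the coefficient of variation as 100 × standard deviation / mean. Aim for less than 20% for each protein, and look at pipetting and extraction if you miss that.

5. Assay the frozen plasma from several people, and divide each dried result by its liquid counterpart. Do this separately for transferrin and albumin, since putting the whole strip in buffer does not guarantee that every protein comes off completely. A strong correlation alone can conceal a steady loss.

Report the concentrations along with their precision and recovery ratios. Keep extracting the strips intact, because trimming them would throw away an unknown share of a volume you have already measured.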